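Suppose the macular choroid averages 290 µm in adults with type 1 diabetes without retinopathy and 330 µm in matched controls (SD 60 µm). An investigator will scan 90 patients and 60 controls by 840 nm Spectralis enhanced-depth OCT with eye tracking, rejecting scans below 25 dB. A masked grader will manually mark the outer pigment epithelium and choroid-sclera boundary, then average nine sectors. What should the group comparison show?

Let's put the expected difference beside the noise. We have a gap of 40 µm, and its standard error is 60 × √(1/90 + 1/60), which is 10 µm. That gives a t value near 4 and about 98% power at the usual two-sided threshold.

Could we run out of light before reaching the sclera? At 840 nm, pigment and blood weaken the signal, and a good overall quality score doesn't guarantee a clear back boundary. If the grader marked thick choroids too shallowly, we would lose more from the controls and shrink the gap. But enhanced-depth imaging with tracked averaging usually shows that boundary well at around 300 µm. Trouble grows at roughly 400 to 500 µm and beyond, and only about 12% of controls and 3% of patients should exceed 400 µm. Even if we under-read every one of those eyes by 30 µm, we would lose only about 3 µm of the difference. A depth limit would also compress the gap without reversing it.

What about placing the lines by hand? Suppose we allow a rough random error of 15 to 20 µm per eye. Added in quadrature, that raises the standard deviation from 60 to only about 62 or 63 µm. A consistent preference for one edge of the boundary cancels between groups. To erase the effect, our masked grader would need a 40 µm bias specific to one group, and these eyes have no retinopathy to obscure the view or reveal the diagnosis.

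We should therefore see a choroid about 40 µm, or 12%, thinner in the diabetic group. A typical result would have a 95% confidence interval of about 20 to 60 µm of thinning and p below 0.001, although individual values will overlap considerably.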